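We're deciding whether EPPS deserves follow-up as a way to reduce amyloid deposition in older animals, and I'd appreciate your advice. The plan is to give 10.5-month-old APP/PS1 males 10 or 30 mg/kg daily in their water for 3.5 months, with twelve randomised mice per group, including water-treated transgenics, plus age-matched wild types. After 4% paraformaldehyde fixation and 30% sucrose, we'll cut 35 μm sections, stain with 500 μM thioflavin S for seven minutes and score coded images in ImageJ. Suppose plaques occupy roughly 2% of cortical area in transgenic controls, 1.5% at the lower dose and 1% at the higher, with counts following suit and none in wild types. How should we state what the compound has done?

I first wonder whether residual EPPS could suppress staining. Roughly 1 mg daily in a 35 g mouse gives on the order of 0.1 mM in body water before excretion. Fixation, sucrose and washes should remove nearly all of this soluble compound before it meets 500 μM dye, so competition is implausible.

Could plaques have loosened into diffuse deposits that thioflavin S misses? That would require half the compact plaque area to become invisible while its peptide stayed put. I have no particular reason to expect that, and the result would still be less compact amyloid. Aβ immunostaining of spare sections would extend the finding to total deposits.

Then I compare deposition with removal. These mice are still accumulating plaques, and burden might rise roughly 1.5- to twofold over 3.5 months. That puts the starting area around 1 to 1.3%, so arrested deposition alone could explain most or all of the high-dose result.

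I would state that EPPS dose-dependently reduced cortical thioflavin S-positive plaque burden, by about 25% and 50% relative to untreated transgenics at 14 months. That supports follow-up for reducing deposition in older animals. Claiming that it cleared existing plaques would additionally require a 10.5-month baseline group or longitudinal imaging.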